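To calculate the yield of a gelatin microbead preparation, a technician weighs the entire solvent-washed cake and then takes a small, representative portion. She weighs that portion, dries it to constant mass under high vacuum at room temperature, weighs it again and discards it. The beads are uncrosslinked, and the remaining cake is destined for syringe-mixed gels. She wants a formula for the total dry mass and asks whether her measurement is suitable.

Drying removes volatile liquid while leaving the gelatin behind, so the portion's solids fraction is its dry mass divided by its wet mass. It follows that total dry mass = wet cake mass × portion dry mass ÷ portion wet mass.

High vacuum becomes a concern when the dried beads must hydrate and bond during immediate syringe mixing, because it slows their wetting. Here the only beads exposed to it are weighed and thrown away. Their wettability never enters the calculation, so she can use her vacuum measurement as it stands.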